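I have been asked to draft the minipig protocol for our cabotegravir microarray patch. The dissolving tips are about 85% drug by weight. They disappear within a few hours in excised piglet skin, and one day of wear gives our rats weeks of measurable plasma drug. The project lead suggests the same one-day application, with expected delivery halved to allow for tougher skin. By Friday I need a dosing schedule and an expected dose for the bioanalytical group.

A tip becomes a depot only if it takes up water and parts from the backing before the patch comes off. Ours are mostly poorly soluble drug, so in a living minipig that could take days. Buffer-soaked skin and thin rat skin probably wet them far more easily. Halving the rat figure could therefore leave me more than tenfold too high.

I will settle wear time in live minipigs first, using the final patch and dressing for 24, 48 and 72 hours. I'll inspect each removed patch under the microscope and assay it with its dressing and skin wipes. Plasma will be drawn just before removal, closely afterward, daily for a week and then weekly.

I want the shortest tolerated wear at which tips are gone, residual drug levels off and exposure outlasts removal. The absorbed fraction will be the dose-normalized area under the plasma curve divided by its intravenous counterpart. Load minus residual gives only a ceiling.

Evidence for any particular duration is thin, so Friday's request will ask the assay to cover delivery from under 1% to roughly 60%.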